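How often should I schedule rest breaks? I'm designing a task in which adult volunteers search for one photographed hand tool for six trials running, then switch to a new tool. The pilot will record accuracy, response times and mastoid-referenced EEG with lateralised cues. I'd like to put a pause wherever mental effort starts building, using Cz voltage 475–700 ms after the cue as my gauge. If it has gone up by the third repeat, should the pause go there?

Most people would score that window as the late positive component and pause where it climbs. That would interrupt your volunteers just as the job gets easier. When adults search repeatedly for one photographed object, this voltage starts negative and becomes less so, while response times, errors and contralateral delay activity (CDA, an index of working memory storage) all drop. A fading negativity and a growing positivity can produce the same climb, so it is an unsafe effort gauge.

Look at polarity at Fz, Cz and Pz and at the scalp maps. Using a 200 ms pre-cue baseline, score 200–250 ms (N2), 350–450 ms (N400) and 475–700 ms separately, since the N400 also changes with repetition. Report the late result simply as voltage.

Then build your schedule from response time, accuracy and CDA (PO7/8 and P7/8, 300–1000 ms) across presentations 1, 2, 3–4 and 5–6, expecting better performance with less storage. Leave out the third-trial pause, keep the six-trial runs intact, and put ordinary breaks between blocks.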